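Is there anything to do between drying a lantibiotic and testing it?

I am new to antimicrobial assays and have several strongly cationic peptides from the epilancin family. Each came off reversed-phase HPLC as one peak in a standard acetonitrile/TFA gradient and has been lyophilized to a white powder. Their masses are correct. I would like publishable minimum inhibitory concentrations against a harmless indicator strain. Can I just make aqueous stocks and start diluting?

Best answer: You need to replace their counterions first. Take up each powder in 2 mM HCl, freeze it in liquid nitrogen and lyophilize it overnight. Do this three times or more, identically for every peptide. About 3 mL per mg per round suits a 3 kDa peptide with eight basic groups. Afterward, make the stocks in sterile water and measure their concentrations.

Your powders are currently trifluoroacetate salts, and further drying from water will not change that. People often dismiss this because micromolar trifluoroacetate is too dilute to affect bacterial growth. However, it can still reduce the peptide's apparent activity, giving markedly higher MICs even when you have allowed for the extra mass. HCl releases it as volatile TFA and leaves chloride in its place.

Support for this is limited to epilancin 15X, with no settled fold change or explanation. To see how much it matters for your peptides, hold back some untreated powder and assay both forms at equal molarity in replicate. Do not read anything into one twofold shift.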